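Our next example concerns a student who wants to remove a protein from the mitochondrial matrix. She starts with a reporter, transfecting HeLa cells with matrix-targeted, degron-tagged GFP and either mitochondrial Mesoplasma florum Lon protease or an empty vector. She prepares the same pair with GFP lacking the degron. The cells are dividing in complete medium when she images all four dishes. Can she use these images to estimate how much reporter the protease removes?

Yes, she can. You may remember that growth conditions can hide this protease's activity in ade2 budding yeast. Those cells cannot make their own adenine, and degradation becomes visible only when the supply runs low and growth slows. With them, you would exhaust or withdraw adenine before trusting a negative result.

But these dishes contain human cells, where the protease works without adenine withdrawal. She should keep her medium and make the ordinary comparison.

Using images taken at identical settings, she measures mitochondrial GFP in transfected cells and subtracts background. She divides the mean signal with protease by the mean with empty vector, then subtracts that ratio from one. This is the fraction lost. She does the same for the pair lacking the degron, which tells her whether the protease or the transfection lowers GFP regardless of the tag. Independent transfections supply her replicates.

Depletion in human cells is partial, so a loss of around half, or somewhat less, would be unsurprising. If the drop requires both protease and degron, she can read it as targeted degradation.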